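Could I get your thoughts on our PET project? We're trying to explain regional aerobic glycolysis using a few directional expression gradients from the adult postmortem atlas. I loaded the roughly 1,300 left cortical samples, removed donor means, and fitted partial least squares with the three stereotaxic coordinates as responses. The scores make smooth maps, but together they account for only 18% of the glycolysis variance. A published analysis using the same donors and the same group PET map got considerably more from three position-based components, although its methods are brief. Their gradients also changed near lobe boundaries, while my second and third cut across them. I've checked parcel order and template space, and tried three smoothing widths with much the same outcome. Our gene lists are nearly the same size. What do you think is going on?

I suspect they fitted their components on the whole brain and then evaluated them in cortex, whereas you fitted on cortex alone. Cortical expression is comparatively uniform, and with only those samples, PLS tends to find gene combinations that mimic the three coordinates, giving smooth ramps that cut across lobes. Including subcortex, brainstem and cerebellum helps it find brain-wide axes, whose cortical portions can follow lobes and glycolysis more closely. That could explain both your boundaries and your lower fit, though I can't confirm it without their methods.

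Look for their sample count or a figure showing scores outside cortex. Around 3,500 samples means the whole brain, and somewhat under 3,000 suggests its left half. Either way, refit on all structures, keeping your genes fixed, and extract the cortical scores afterwards. Redo donor correction on the full set, and avoid normalising within structures, which erases the differences you need. Use standardised (|x|, y, z) as the responses, so that the hemispheres are pooled and x represents medial to lateral position. If the boundaries appear and the fit rises together, you probably have your explanation. Bootstrap the R² difference to check the gain. Some of it may simply come from having more samples, which you can test with a whole-brain subset of 1,300.

The next possibility is that their components were processed differently, for example with PCA before PLS, different gene scaling or a rotation. Rotating the same three scores changes the maps but cannot change their joint R², so that alone wouldn't explain your gap. Scaling can, so try z-scoring each gene within donor, across all structures together. Also check whether they scored coarser parcels or included nonlinear terms, since either can raise R².

Alongside the refit, regress glycolysis on plain xyz. A result near 18% would suggest your current components add little beyond position. Compare models using spatially blocked cross-validation, and use a spin test for significance.

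If you still can't match them, ask the authors for their sample list and gene weights, and apply those weights to your matrix. If explaining glycolysis matters more than replication, try the leading cortical expression principal components, which aren't tied to straight axes.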